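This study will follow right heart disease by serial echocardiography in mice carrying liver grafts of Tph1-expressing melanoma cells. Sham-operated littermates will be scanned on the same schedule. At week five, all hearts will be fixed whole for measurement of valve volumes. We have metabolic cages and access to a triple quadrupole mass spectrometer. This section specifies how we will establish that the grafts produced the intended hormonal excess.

The primary biochemical endpoint will be serotonin itself in 24-hour urine, expressed as ln[serotonin (nmol/L) ÷ creatinine (mmol/L)]. The clinical marker, 5-HIAA, will be secondary because it can remain near sham levels in mice whose right heart valves are remodeling. An unchanged 5-HIAA will not count as model failure.

Urine will be collected individually over the final day and frozen promptly, leaving the heart untouched. Thawed samples will be centrifuged at 2,000 × g for ten minutes at 4°C and acidified to pH 2–3. Unconjugated serotonin will be quantified by LC-MS/MS against deuterated serotonin, and creatinine will be measured in the same sample. Because this assay substitutes for electrochemical HPLC and concentrations will be low, pilot sham urine will set the dilution and quantification limit.

We will compare grafted mice with concurrent shams, plot individual values against tricuspid and pulmonary valve volumes, and verify that the left valves are spared. Support for this endpoint is limited and varies between laboratories, so we will first check both analytes in pilot animals.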